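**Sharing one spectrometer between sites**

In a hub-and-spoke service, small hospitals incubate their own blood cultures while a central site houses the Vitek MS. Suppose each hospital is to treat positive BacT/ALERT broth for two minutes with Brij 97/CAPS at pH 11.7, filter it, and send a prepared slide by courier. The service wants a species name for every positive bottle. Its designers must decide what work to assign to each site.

Sending slides alone leaves the hub with no second route to a name. This preparation handles most species well, including *Escherichia coli* and *Staphylococcus aureus*, but it misses *Cutibacterium acnes* even with formic acid. In seeded bottles it often misses *Neisseria meningitidis* as well. The same instrument identifies both from colonies, so expanding the hub's database does not address the failure.

Each hospital should inoculate plates with untreated broth at the time it prepares the slide. Anaerobic plates are needed for *C. acnes*, and suspected meningococci belong in a biosafety cabinet. The hub records an unmatched spot as unresolved and identifies the colonies when they grow. This settles most failures at a cost of 18–48 hours, or sometimes longer for *C. acnes*.

Because performance differs between laboratories, the service should test both species in a few seeded bottles containing blood, comparing slides made directly with slides made from colonies. Expect colonies to succeed more often, and assign to colony identification any species that only they name correctly. Write the courier contract to cover both immediate slides and follow-up cultures.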